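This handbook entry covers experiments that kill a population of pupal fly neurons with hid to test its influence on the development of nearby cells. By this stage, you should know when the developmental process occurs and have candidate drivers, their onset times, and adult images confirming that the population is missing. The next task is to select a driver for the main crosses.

1. Include a driver starting at least 36 hours before the process, because roughly half the membrane signal may persist two days after onset.

2. Coexpress membrane GFP and image at the process's start, middle and end, because drivers that match in adults can differ greatly in pupae.

3. Calculate R = mean GFP / mean neuropil counterstain in matched regions, then loss = 1 − mean R(ablated) / mean R(stage-matched controls). Measure this yourself, since the timing above comes from one cell type.

4. Select the greatest loss during the process that leaves the tissue intact, because remnants may still supply contact cues.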